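Collagenase chops collagen IV into pieces that routine mass spectrometry searches miss. Even so, this protein remains among the strongest signals from digested basement membranes, the sheets that support tissues, probably because its resistant ends are readily detected.

Tiny membrane vesicles are similarly hard to silence. The detergent Tween-20, added to abolish their signal in an assay for two surface proteins, can increase it, probably by making fragments that carry both. Each measurement outlives a treatment expected to defeat it.

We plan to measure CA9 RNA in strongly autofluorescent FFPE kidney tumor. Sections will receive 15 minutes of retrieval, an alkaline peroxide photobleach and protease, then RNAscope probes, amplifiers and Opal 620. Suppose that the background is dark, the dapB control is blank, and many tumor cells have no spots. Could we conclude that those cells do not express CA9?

This order shields the detection machinery from a harsh step, but detectable features are often tougher than assumed, and shielding them can have a price. The amplification trees correspond to the collagen ends and vesicle fragments, in pattern only. Sparse, qualitative evidence indicates that they withstand bleaching, while bleaching before hybridization weakens staining, probably through alkaline damage to RNA. The empty cells could thus be false negatives, which a blank dapB cannot reveal.

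Before calling them negative, stain adjacent sections with the bleach placed after AMP1–3 and ahead of the first HRP reagent and dye. Give 30 minutes on a white lightbox in fresh PBS containing 4.5% hydrogen peroxide and 24 mM NaOH, and rinse thoroughly. Since this may not be lossless, interpret empty cells only if PPIB counts hold against an unbleached control.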